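**Resistant wheat standards can express LMA after a summer cool shock**

The tall resistant wheats Chinese Spring, Maringa and Halberd can express late-maturity α-amylase (LMA) when cool-shocked in summer. They carry resistant LMA-1 alleles on chromosome 7B, which makes them obvious negative controls, but tall wheats were traditionally classified without a shock. If their readings rise, any cutoff calculated from them rises too, and susceptible lines could pass.

The effect is established in glasshouse screening at one site, with pre-shock daily maxima around 28°C. One untested explanation is that warm growth amplifies the response by making the temperature drop larger. Alternatively, grain may develop faster in summer and meet the shock at a more sensitive stage. Results differ between labs, so run the following check, which detects the problem without identifying its cause.

If you use these standards in warm-season shock screens, grow about four pots of each alongside Hartog, Janz and a susceptible semi-dwarf. Shock half the tillers with your entries, leave the rest unshocked and compare α-amylase ELISA readings. If the standards rise clearly after shock, exclude them from the cutoff. If they stay low while the shocked susceptible line reads high, keep them for that run. If that line also stays low, repeat the run. If unshocked standards read high, first investigate sprouting, other stress or assay background.

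When the standards do rise, the first thing to try is a cutoff based on shocked Hartog and Janz. In practical experience, these resistant semi-dwarfs normally stay low after a shock. Include them shocked and unshocked in each run, and use them only when they stay near their unshocked readings and the shocked susceptible control reads high. This cutoff could reject lines as resistant as the tall standards themselves, and in practical experience summer screens predict field behavior poorly. Before discarding tall entries that fail, retest them unshocked, since susceptible tall wheats express LMA unaided.

Selecting for resistant 7B alleles remains useful, because lines carrying them still have the lowest LMA on average, even after a summer shock. The tall standards also remain good negatives in unshocked screens of tall lines. In a shocked screen, let them set the cutoff only when they stay low and the susceptible control reads high in that same run.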